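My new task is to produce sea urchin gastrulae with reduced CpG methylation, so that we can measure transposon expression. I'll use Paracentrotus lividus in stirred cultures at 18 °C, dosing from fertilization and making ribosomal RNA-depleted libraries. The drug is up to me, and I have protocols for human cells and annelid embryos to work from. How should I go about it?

Neither protocol was developed in my animal. Across species, an inhibitor's useful effect can shrink while its side effects grow. I suspect that copying either could give me ailing urchins with nearly intact methylation, whose stress-induced transposons I'd misread as released from silencing.

I can't predict the winner, because cytidine analogs are erratic in invertebrate embryos. Zebularine is usable in the annelid Owenia, for a loss of only about 4%, but highly toxic in the anemone Nematostella, where GSK-3484862 cuts methylation sixfold without visible defects.

I'll split three crosses among solvent, 10–100 µM zebularine and roughly 5 µM GSK-3484862, score cleavage and gastrulation, and measure methylation by shallow enzymatic sequencing. I'll keep the lowest dose that reliably demethylates properly formed gastrulae. The mean loss, d, and the standard deviation of paired differences, s, will then set the main experiment at about 8(s/d)² + 2 crosses.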